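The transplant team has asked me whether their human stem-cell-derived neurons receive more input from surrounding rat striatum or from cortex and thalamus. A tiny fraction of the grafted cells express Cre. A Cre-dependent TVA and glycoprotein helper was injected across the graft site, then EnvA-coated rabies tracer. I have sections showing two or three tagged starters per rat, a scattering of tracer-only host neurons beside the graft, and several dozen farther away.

The helper reached host striatum too, which makes those neighbouring cells ambiguous. Trace Cre-independent TVA can let tracer in without any visible tag or any synapse onto the graft. With three starters at most, that could account for all the apparent local integration. Cortex and thalamus should be spared.

I will request several rats with Cre-negative grafts, matching virus batches, doses, coordinates, sampling and time after tracer injection. Timing matters because background accumulates. I will verify that they have no distant labelling and count their local host cells, B.

With L for local host cells and D for distant cells in experimental rats, my estimate is (mean L − mean B)/mean D, with an interval from resampling rats in both groups. Next comes the tougher test, (L − highest B)/D for each animal. Any rat whose L fails to exceed the highest B remains in the dataset, with local labelling reported as indistinguishable from background.

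I will show raw, control and corrected numbers, and say striatal input predominates only if that survives the tougher test.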